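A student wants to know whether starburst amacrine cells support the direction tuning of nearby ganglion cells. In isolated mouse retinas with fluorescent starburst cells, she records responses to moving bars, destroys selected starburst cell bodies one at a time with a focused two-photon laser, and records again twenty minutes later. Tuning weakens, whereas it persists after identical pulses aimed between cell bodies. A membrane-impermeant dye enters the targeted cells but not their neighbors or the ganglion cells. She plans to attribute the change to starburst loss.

**1. When is checking only nearby cells inadequate?**
It is inadequate when a killing agent, such as an immunotoxin, spreads through the eye. Distant horizontal cells can then die despite selective antibody staining, so every layer needs counting.

**2. Does that concern apply here?**
No. Nothing was injected for other cells to take up. Two-photon damage is concentrated at the focus, which is where she checked.

**3. How should she proceed?**
She should compare tuning changes between ablated and sham retinas, using animals as replicates, and attribute the difference to starburst loss as planned.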